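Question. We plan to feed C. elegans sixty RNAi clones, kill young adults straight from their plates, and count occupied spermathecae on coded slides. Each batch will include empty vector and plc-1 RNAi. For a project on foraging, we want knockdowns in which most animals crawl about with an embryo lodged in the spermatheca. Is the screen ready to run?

Model answer. Scorer bias is the obvious concern, but coding the slides deals with it.

More subtly, the screen disables one component and records only an outcome. If something else can deliver that outcome, the component will seem unimportant. A plant immune receptor, for instance, can still associate with a pathogen protein after losing its recognition domain, because the rest of the receptor supports the association. Here, crawling possibly helps empty a weak spermatheca, and a knockdown with normal occupancy can fail most transits once immobilized.

That misleads only someone who takes a normal count to mean that the gene has no role. This project needs embryos that stay lodged during crawling, so a knockdown rescued by movement would be rightly rejected.

Run the screen as planned. Confirm that plc-1 gives nearly 100% occupancy, and select clones that approach it. For strong trapping in freely moving worms, the count is an adequate first filter, and the negatives need no filming.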